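Isotope exchange is meant to reveal which amino acid a peptide-building enzyme activates. Radioactive label enters ATP only when the activation reaction runs backwards, however, and a working enzyme can give no signal, probably because it hardly reverses. Trapping the forward product can uncover its activity.

Toxicologists face something similar with kidney cells grown in chips. They watch the outflow for KIM-1, an injury marker that cells must both make and shed. Some compounds kill cells without raising it, possibly by hindering shedding, so the dead cells need counting directly.

Both tests ask for the event of interest plus something else, and stay silent if either is missing.

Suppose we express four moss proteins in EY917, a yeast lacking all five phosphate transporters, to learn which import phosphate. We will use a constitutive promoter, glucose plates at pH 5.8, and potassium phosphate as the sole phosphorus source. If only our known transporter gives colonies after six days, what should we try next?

This plan also has a second condition, since uptake must be sufficient to build a colony. Wherever detection takes more than activity, some active candidates are likely to be counted as dead. Growth here corresponds to the reverse reaction or the shedding step. A moss protein could import phosphate, fall short of the cell's total need, and be abandoned. That is probably why weak transporters can fail on such plates.

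The enzymologist and toxicologist switch readouts, but here you can keep growth and make it easier. Glycerol-3-phosphate sustains this mutant, and a weak candidate can then outgrow the empty vector. Pregrow with 1 mM, wash, and starve of phosphorus for four hours. Spot dilutions on 0, 0.1, 1 and 10 mM phosphate, each with and without 1 mM glycerol-3-phosphate. Read supplemented plates at about three days, looking for a phosphate-dependent advantage over empty vector. Call no candidate inactive before seeing both series.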